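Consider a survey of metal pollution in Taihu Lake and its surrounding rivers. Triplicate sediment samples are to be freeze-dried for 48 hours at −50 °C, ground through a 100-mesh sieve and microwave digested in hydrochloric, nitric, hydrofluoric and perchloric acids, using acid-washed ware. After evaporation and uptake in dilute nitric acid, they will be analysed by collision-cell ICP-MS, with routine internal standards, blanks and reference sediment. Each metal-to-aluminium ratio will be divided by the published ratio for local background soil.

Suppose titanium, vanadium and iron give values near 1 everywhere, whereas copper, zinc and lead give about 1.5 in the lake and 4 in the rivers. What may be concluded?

Your ratios depend on both the metals and aluminium reaching the detector. Freeze-drying will not volatilize these elements, grinding the whole sample through the sieve leaves no fraction behind, and hydrofluoric acid opens the silicates. The most plausible loss is aluminium as insoluble fluoride, which would inflate every ratio. However, evaporation with perchloric acid drives off fluoride, and a false value of 4 would require losing three quarters of the aluminium. Titanium, vanadium and iron would then rise too, yet they remain near 1.

Contamination or spectral interference could instead add apparent copper, zinc or lead. It would have to supply about three quarters of the river signal for three different elements, favour river samples, and escape both the blanks and reference sediment. With clean ware and a collision cell, that is very unlikely.

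At the final division, the published soil may differ naturally from sediment. Aluminium normalization largely corrects for grain size and dilution, and the three values near 1 support a similar mineral source. Background differences of a few tens of percent could still account for part of 1.5, but hardly for 4.

You can conclude that copper, zinc and lead are enriched about fourfold in the river sediments, most plausibly through human inputs, and only slightly in the lake, where values are near the edge of natural variation. Titanium, vanadium and iron are essentially at geological background. The pattern fits rivers receiving pollution and carrying some into the lake, although it does not identify particular sources or establish toxicity.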